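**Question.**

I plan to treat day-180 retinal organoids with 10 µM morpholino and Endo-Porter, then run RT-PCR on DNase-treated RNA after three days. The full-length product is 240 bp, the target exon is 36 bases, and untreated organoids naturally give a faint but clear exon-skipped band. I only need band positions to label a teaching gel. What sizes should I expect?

**Best answer.** Genomic DNA is the usual worry, but your DNase step covers that.

Your short wait does resemble a known trap, in which a slow response is scored as a failed one. Drug-treated Toxoplasma, for instance, can be alive yet too sluggish to clear visible patches in host cells by scoring day. Morpholino skipping in mature organoids can similarly build over weeks, so measuring efficacy calls for time and repeated low doses.

But that lag affects how much skipped RNA you have, and you're asking about its length. The band is visible even without treatment, and waiting won't move it. Harvest on day three, run a 3% agarose gel with a ladder, and expect 240 and 204 bp.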